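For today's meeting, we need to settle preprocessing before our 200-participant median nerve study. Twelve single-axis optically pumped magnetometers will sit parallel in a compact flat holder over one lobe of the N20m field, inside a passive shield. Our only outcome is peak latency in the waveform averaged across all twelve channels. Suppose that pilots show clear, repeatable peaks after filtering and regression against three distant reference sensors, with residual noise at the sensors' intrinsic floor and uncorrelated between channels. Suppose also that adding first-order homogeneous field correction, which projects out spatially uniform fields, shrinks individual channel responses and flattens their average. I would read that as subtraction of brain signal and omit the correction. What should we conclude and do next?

Your reading depends on whether this array can tell a brain field from a uniform one. Homogeneous field correction suits arrays that wrap around the head or measure along several directions. There, distant interference and a nearby neural source make very different patterns across the sensors, so removing one largely spares the other.

With twelve parallel sensors, a uniform field gives the same reading in every channel. Projecting it out amounts to subtracting the channel mean at each instant. Over a single lobe, the N20m has the same sign everywhere, and that mean is precisely your outcome. The corrected average must therefore be zero, apart from small differences in modelled orientation or gain, while individual channels keep only their departures from it. That matches both pilot observations.

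The flattening would happen whatever produced the peak, though, so it cannot itself show that the peak is neural. Could the correction be removing real interference? Remaining environmental noise should be correlated between channels, whereas yours is uncorrelated and at the intrinsic floor after reference regression. A stimulus artefact could be repeatable, but it is concentrated around the pulse and is a poor explanation for a distinct peak about 20 milliseconds later. Could the references be subtracting brain signal too? Cortical fields fall steeply with distance, so distant sensors should see very little of them.

The averaging also holds up. It would cancel signal if the holder straddled both lobes, but yours covers one. With independent noise, averaging twelve channels cuts that noise about three and a half times, which helps the latency estimate. Adding orientations or wider coverage would make the correction usable, but your pilots show nothing left for it to clean.

You can tell the meeting with high confidence that the correction subtracts the response you intend to measure, as a direct consequence of the sensor geometry. Omit it, fix the pipeline as filtering, reference regression and averaging, and start the study.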